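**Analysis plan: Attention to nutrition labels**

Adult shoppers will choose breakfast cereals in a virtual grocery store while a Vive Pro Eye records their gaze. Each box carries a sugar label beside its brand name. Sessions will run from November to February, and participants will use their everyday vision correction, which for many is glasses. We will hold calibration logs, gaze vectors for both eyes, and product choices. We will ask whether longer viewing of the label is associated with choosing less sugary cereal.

Viewing times derive from camera images of eyes lit by infrared illuminators inside the headset. Glasses can fold the lower rubber light-blocking flaps against the headset lenses and cover those illuminators, even while the shopper sees the shelves perfectly. Winter fog can also spoil the images. Simply dropping everyone who fails calibration would therefore selectively remove glasses wearers who could have been tracked.

**Conditions for exclusion.** A calibration failure will count only after staff have completed these steps.

1. They will warm the headset in advance and confirm that neither its lenses nor the glasses mist up during wear.
2. They will fold the flaps down, ease the headset over the frames, and verify that the flaps have not been pushed back. This is the central check, and it will be repeated after every break.
3. They will calibrate with glasses on.
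4. After a failure, they will remove the headset, inspect flaps and fog, refit, and retry.
5. If necessary, they will try the shopper's own contact lenses.

Support for these precautions is informal, and some eyewear may still defeat tracking, so we will log each attempt's outcome.

**Validation.** Head-fixed targets will span the labels' positions and depths. For each, we will discard the first half second and analyze the following second. We will calculate the angle between the gaze and eye-to-target vectors, reporting its mean as accuracy and its standard deviation as precision. We will inspect the eyes separately and count identical consecutive samples as possible tracking loss. Errors large enough to confuse label and brand will prompt refitting.

**Main analysis.** Glasses leave gaze less accurate and precise, with occasional errors of several degrees. We will therefore set label regions and spacing from a pilot that includes glasses wearers. We will then regress each shopper's mean chosen sugar content on mean label viewing time, reporting data quality and exclusions by eyewear group.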